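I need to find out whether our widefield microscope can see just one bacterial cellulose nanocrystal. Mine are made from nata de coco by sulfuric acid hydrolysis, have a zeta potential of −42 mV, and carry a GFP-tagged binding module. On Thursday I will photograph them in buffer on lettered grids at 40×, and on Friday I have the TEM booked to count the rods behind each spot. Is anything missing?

You need something to hold them in place until Friday. Even strongly charged rods drift together as buffer evaporates, and photographing them already dry costs much of the GFP signal. Gelatin at 1% preserves both position and brightness while leaving rods distinguishable in TEM.

Blend your suspension, at 0.002 mg/mL, 1:1 by mass with 2% gelatin. Give it 15 minutes at 45 °C, cool, and blot a 5 µL drop after 2 minutes on the grid. Photograph straight away, then dry it and never rewet it. Count rods only where the surrounding arrangement matches Thursday's.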